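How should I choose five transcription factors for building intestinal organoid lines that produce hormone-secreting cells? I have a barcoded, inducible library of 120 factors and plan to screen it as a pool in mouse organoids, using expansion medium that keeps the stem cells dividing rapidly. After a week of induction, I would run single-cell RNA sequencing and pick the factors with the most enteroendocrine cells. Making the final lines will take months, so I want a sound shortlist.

Establish when to harvest before you use this screen to choose anything. In your expansion medium, grow two or three lines with strong candidates, such as Neurog3, and one with a weak factor, each with and without inducer. Measure live cell numbers and several stem cell and endocrine markers at 24 and 72 hours.

Counting endocrine cells after a week mixes up how well a factor works with how well its cells hold their place in the pool. In mouse embryonic stem cells kept in serum and LIF, many potent factors change expression within a day. They often depress net growth and increase death too, probably through differentiation, and some are nearly gone by day 3 or 5. Late sampling then finds fewer hits, although the library still looks mostly intact. The pilot will tell you whether your organoids share this problem.

1. If markers shift by 24 hours and the strong lines are behind by 72, put your main harvest on day 1. Otherwise, keep a later harvest.

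2. Score how far each factor moves the transcriptome from controls collected at the same time. Then check whether the change points toward the endocrine lineage. Do not require mature hormone expression in an early sample.

3. Pair an early harvest with a later one to catch slower factors. Three days is one sensible option, and you can retain your one-week sample to look at maturation.

4. List cell counts with scores for every harvest. An early hit with almost no cells later stays on the candidate list and gets retested alone.

5. Check in individual lines whether the change holds. For example, induce for three days, remove the inducer, and profile on day 7 against never-induced and continuously induced organoids. Measure hormone secretion as well.

Choose your five from those individual tests, admitting candidates from every harvest, including those that later vanished from the pool.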